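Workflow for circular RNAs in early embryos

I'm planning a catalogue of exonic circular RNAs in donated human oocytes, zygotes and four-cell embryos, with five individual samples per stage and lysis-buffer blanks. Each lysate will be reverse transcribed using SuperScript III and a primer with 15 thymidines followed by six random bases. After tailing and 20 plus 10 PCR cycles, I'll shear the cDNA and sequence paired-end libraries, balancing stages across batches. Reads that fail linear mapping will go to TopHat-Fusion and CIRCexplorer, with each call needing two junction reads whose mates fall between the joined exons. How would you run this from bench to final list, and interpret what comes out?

Your primer's six random 3′ bases can prime internally, so circles will be copied despite lacking poly(A) tails. The thymidines favour polyadenylated RNA, which affects circle-to-linear ratios but should not prevent a catalogue.

The main risk is false junctions from template switching, PCR chimeras or misalignment. To dominate your list, these would have to land repeatedly on annotated splice boundaries in reversed order, with compatible mates. Most chimeras will not, and mapping linearly first removes many alignment errors. Some artefacts will survive, especially in abundant transcripts or paralogues, but they should be a minority. A smaller concern is that after 30 cycles, two reads can come from one molecule, so recurrence across samples is better evidence than read count.

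At the bench, I would remove cumulus cells and the zona with any attached sperm, wash well, and lyse each sample with RNase inhibitor and a fixed amount of linear spike-in RNA. Reverse transcribe with your PCR anchor on the primer, digest leftover primer, then tail, amplify and shear, carrying the blanks throughout. Trim anchors and homopolymers, map, apply your junction and mate filters, and collapse duplicates. Flag anything found in blanks, and search the spike-ins for reversed junctions to gauge chimera formation. Report all passing calls, with a high-confidence tier seen in at least two samples. Validate a spread using divergent primers, Sanger sequencing and RNase R on unamplified pooled RNA, alongside linear controls.

Run this way, your workflow should give a mostly genuine catalogue, roughly thousands of circles depending on depth, biased towards the more abundant ones. Most will be maternal, since major human genome activation occurs around the four-to-eight-cell transition. Treat absence as non-detection, and check stage changes against spike-ins, because a rising circular fraction can simply reflect decay of linear maternal RNA.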